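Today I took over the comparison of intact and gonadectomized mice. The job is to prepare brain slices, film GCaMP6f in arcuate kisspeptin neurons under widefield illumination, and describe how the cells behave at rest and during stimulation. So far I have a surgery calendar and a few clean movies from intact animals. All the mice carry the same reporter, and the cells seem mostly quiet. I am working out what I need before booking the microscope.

My instinct is to copy the settings from those movies, but quiet cells with the same constitutive promoter need not be equally bright. I should expect gonadectomized slices to glow several times more strongly at rest, even if indicator protein looks similar and events are no more frequent. Copied settings could cut off their peaks, while settings tuned only for them could leave intact signals lost in noise.

My priority, then, is a pilot with both groups and my strongest stimulus. Senktide makes this especially pressing, because the brighter tissue also responds more strongly.

Since I want resting brightness too, I will first photograph every slice at an identical setting that saturates none of them. I will use event-free frames, subtract background, and model cells within slices within animals.

For the movies, one setting may not serve. In that case I will keep gain and exposure unchanged and alter only the light until the baseline histograms line up. My starting target is a 90th percentile below about 30% of the camera's range, which could take nearly full power for intact slices.

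That adjustment erases the visible difference, so I must note every setting and measure the power delivered. I can then approximate relative brightness with (fluorescence − camera offset)/(power × exposure).

I will express events as ΔF/F0 = (F − F0)/F0, taking F0 at rest and tying thresholds to each cell's noise. Amplitudes need care because a bigger denominator shrinks an identical rise. Before trusting them, I will confirm unsaturated peaks, comparable adjusted baselines and similar bleaching.

I should not overexplain whatever I find. An expression claim needs protein data, and a resting calcium claim needs calibrated ratiometric or lifetime imaging. Support for the effect is still slim, and anything beyond about three weeks after surgery is extrapolation, so my own pilot has to settle the numbers.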